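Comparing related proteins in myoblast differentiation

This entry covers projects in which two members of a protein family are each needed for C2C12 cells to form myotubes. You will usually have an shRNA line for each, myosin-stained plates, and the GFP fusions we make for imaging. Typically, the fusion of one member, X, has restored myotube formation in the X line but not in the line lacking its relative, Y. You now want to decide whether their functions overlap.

1. Record the result as provisional. Write that GFP-X rescued loss of X but not of Y, and that native X has yet to be tested. Even perfect self-rescue does not clear the construct, because a tag can leave enough activity or partner access for X's normal task and too little for Y's.

2. Build untagged, shRNA-resistant X and Y. This is the essential step, since your claim concerns the native proteins. Use a backbone that makes GFP as a separate protein so that you can still find expressing cells.

3. Give each line empty backbone, X, Y or GFP-X, and differentiate them together. Y shows that its knockdown can be rescued, while the paired forms of X show whether the construct changes the answer.

4. Immunoblot with antibodies against the proteins themselves. Anti-GFP cannot detect the untagged forms, and unequal expression is easily mistaken for interference by the tag.

5. Score each condition against both the unrescued line and control-shRNA cells. The first comparison detects improvement, and the second tells you whether recovery is complete.

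6. Base the verdict on untagged X. If it restores myotubes in the Y line, report substitution at that expression level, whatever GFP-X did. Report evidence for a Y-specific role only when untagged X is adequately expressed, rescues the X line and fails in the Y line, where Y succeeds.

7. Keep a separate verdict for each direction and measurement. Restoring myosin expression does not guarantee normal myotube size, and X replacing Y does not imply the reverse.

A tagged protein that does rescue its relative's knockdown has already shown that it can substitute, so this repeat is required only after failure. Evidence on how often tags hide substitution is sparse, and step 3 may well confirm your first result.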